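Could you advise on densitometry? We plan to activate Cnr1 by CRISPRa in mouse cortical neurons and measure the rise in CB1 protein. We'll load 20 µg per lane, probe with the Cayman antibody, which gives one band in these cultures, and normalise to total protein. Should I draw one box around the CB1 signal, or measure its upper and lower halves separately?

Draw one box. You are right to ask what it contains, because a total understates a change whenever it merges a responding component with a static one.

That can happen with the Immunogenes anti-CB1 antibody. After activation, its faint band near 45 kDa can rise two- to fivefold while its dominant band near 33 kDa stays level, although both depend on the gene. Labs differ on this, so anyone using that antibody should check each band.

Your antibody, however, shows no doublet, and it does register activation in cultured neurons. Halving its band would only create an arbitrary boundary. Measure the whole band within its linear range, subtract background, normalise to total protein, and divide by the mean of your controls.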